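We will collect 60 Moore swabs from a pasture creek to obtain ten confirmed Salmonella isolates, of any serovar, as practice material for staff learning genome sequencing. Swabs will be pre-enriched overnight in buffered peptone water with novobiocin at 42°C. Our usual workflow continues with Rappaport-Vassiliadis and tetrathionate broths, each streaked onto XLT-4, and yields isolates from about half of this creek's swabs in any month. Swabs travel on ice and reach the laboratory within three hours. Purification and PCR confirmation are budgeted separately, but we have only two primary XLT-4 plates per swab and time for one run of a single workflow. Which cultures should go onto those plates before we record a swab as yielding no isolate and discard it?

Sixty swabs at the usual recovery of about half should give around thirty positive swabs, and only ten isolates are needed. The question is whether anything here threatens that margin enough to justify using the two plates differently.

Pre-enrichment with novobiocin at 42°C is already somewhat selective and could lose injured cells. However, I read it as part of the workflow that produced the stated yield, so that loss is already counted. The same applies to XLT-4 making weak hydrogen sulfide producers easy to overlook. Three hours on ice should do little harm, and season is not a strong concern when recovery is similar in every month.

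I could streak the pre-enrichment directly, which would save a day and might recover a strain that grows poorly in the secondary broths. But that would take a plate away from an established route and expose it to more competing flora from a pasture creek. Nothing given suggests it would recover more isolates. Selective broths do favour some serovars, which would matter for a diversity survey, but any serovar will serve for sequencing practice. Even closely related isolates would be usable.

Discarding negative swabs will probably throw away some Salmonella. That is acceptable because the record says no isolate was obtained, and nobody is using it to declare the creek clean. Swabs collected together may share a poor day, so I would not treat them as sixty independent coin tosses. Still, even half the usual recovery would give about fifteen positives, leaving room for a few losses during purification.

I would keep the usual workflow, streaking the Rappaport-Vassiliadis culture onto one XLT-4 plate and the tetrathionate culture onto the other for every swab. If neither shows a suspect colony after the full normal incubation, I would record no isolate and discard the swab. Suspect colonies go on to the purification and PCR already budgeted. I am very confident that this single run will supply the ten isolates.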